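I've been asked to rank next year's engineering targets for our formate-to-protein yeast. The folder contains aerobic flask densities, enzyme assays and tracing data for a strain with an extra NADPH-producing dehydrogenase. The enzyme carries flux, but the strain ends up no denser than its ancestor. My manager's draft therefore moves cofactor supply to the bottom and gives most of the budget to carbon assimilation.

That ranking assumes that no gain means no NADPH shortage. I can't assume that on formate, which impedes respiration. The new enzyme could be helping while driving up reactive oxygen species (ROS), and nothing in this folder would show it.

I need four conditions before I rank anything: ancestor and engineered strain, each with 10 mg/L butylated hydroxytoluene or matched acetone. I'll use three independent clones apiece, serial passages and no-carbon flasks.

From final biomass I'll compute I = (engineered/ancestor with antioxidant) / (engineered/ancestor without), estimating its interval in logs. If I clears one and the engineered strain wins among protected cultures, I'll confirm using a six-hour preculture with 10 µM menadione. Cofactor supply would then stay near the top, paired with cytosolic superoxide dismutase or glutathione reductase.

Support for this idea is thin and other groups' findings conflict, so I'll also stain our cells for ROS. If it was never raised, or drops with no growth benefit, assimilation and ATP deserve the money. If it remains high, I'll mark the ranking as unresolved.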